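## Ablating heart cells with a broad promoter

In larval zebrafish, injecting metronidazole (MTZ) into the caudal vein ablates nitroreductase-expressing heart cells. Targeting gfap-positive cells this way raises heart rate and cardiac axon counts, closely matching laser ablation. Cardiac reporter signal falls without detectable retinal loss, though that sparing rests on limited fluorescence measurements in larvae possibly preselected for it.

Nitroreductase converts MTZ into a product that kills the expressing cell. Bathing animals in MTZ leaves selectivity to the promoter, which is a problem when it labels both the heart and the central nervous system (CNS). Injection followed by screening is a workable alternative.

## Inject, screen and confirm

1. Prepare 10 mM MTZ as a starting concentration and protect it from light.
2. Inject it into the caudal vein at 3 to 5 days postfertilization (dpf), alongside DMSO-injected controls.
3. Measure nitroreductase-mCherry intensity in the heart and retina. Keep only larvae with decreased cardiac and unchanged retinal signal relative to controls.
4. Score phenotypes at 6 dpf.
5. In separate larvae, laser-ablate the same cardiac cells at 5 dpf, targeting gfap-negative cardiac sites in controls. A matching phenotype shows that the effect requires neither MTZ toxicity nor CNS ablation.

## Where selectivity might come from

Venous blood reaches the heart before the head, so one possible explanation is greater cardiac exposure. Alternatively, MTZ may spread everywhere, with apparent selectivity arising from screening and from retinal cells being less sensitive or their loss harder to detect. In that case, a low-dose bath might work equally well. Laser confirmation ties the phenotype to the cardiac cells under either explanation.

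## Limits and default

This procedure applies to screened Tg(gfap:nfsb-mcherry);Tg(gfap:nucGFP) larvae at the ages above. Other drivers, doses, ages and nitroreductase variants are untested. Sparing of the brain, spinal cord and gut is unknown, so image any tissue your conclusion depends on.

If your system differs or injection fails, compare MTZ injection, vehicle injection and a few bath doses in siblings, scoring heart, retina, brain and spinal cord blind and without exclusions. Choose the simplest route that spares the CNS at matched cardiac loss, screening individuals when sparing varies and using the laser when neither route spares it.

By default, inject into the caudal vein, screen every larva for cardiac loss and retinal sparing, and confirm the phenotype by laser ablation.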